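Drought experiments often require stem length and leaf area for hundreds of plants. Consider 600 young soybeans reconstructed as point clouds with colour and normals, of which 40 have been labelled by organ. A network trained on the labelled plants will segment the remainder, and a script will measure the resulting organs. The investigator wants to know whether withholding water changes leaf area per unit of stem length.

This ratio depends on finding the stems, since stem points mistaken for leaf can both inflate the numerator and shorten the denominator. Tune the segmentation before comparing treatments.

With so few labelled plants, a network probably memorises positions. Coordinate jitter as small as the reconstruction error may barely help, whereas shape-destroying jitter can add around fifteen points of stem F1.

Scale the plants to unit height, saving the scale factors, and compute normals. At every training load, add independent, unclipped Gaussian noise to each coordinate. Leave colours, normals, labels and evaluation clouds alone. Compare standard deviations of 0, 0.02, 0.04, 0.08 and 0.12 over several seeds, however shapeless the plants become. Go higher if validation stem F1 keeps improving, and select a value on its plateau.

Support for this approach is limited, so verify it on labelled plants from both treatments that played no part in training or tuning. Then segment the unperturbed clouds, restore their physical scale, and calculate the ratios.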